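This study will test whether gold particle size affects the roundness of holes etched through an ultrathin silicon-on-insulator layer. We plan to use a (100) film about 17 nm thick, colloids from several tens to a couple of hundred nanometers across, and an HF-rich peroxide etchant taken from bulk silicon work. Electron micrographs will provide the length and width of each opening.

Peroxide must be set before sizes are compared. Even with 19 M HF, a level near 155 mM can send large particles sideways through such films, leaving slits up to micrometers long. Near 20 mM the pores are round, although we will still record stray tracks. Does low peroxide let the gold detach at the oxide? Our best guess is yes, with slower travel the runner-up. We will etch every size at 20 mM peroxide and 19 M HF, freshly mixing water, 49% HF and 30% H2O2 at 160:320:1 by volume under full HF precautions.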